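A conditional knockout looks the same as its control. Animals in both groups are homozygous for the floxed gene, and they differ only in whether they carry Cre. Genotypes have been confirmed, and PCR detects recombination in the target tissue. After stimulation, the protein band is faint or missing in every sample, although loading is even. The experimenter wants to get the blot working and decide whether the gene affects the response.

Most people first change the antibody or try a stronger Cre driver. Neither helps if the insertion has silenced the gene in both groups, a fault that routine PCR can miss. The most useful addition to this blot is a stimulated, true wild-type sample.

Check the allele's identity too. The Atf4 floxed allele MGI:4360510 has been found to leave homozygotes ATF4-deficient without Cre, because its loxP cassette disrupts the donor site following exon 1. Support is limited to one colony, with protein examined in one tissue, but treat it as null until your stock proves otherwise.

Most floxed alleles work properly. Unless yours has already passed equivalent tests, take these steps.

1. Ask the supplier how Cre-negative homozygotes compare with wild types, and read later users' methods sections.
2. Sequence across every insertion and align it with the normal gene. Inspect all nearby splice sites, including those of noncoding exons. Excising a selection cassette may leave a junction damaged.
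3. Mate heterozygotes without Cre. Check whether a quarter of weanlings are homozygous, follow their survival, and look for germline knockout traits.
4. Induce the protein in homozygous and wild-type littermates, preferably in the target tissue. Subtract background, normalize to loading, and divide the homozygote signal by the wild-type signal. Weigh any shortfall against variation among wild types.
5. Verify stimulation with a marker that does not depend on the gene. Examine downstream targets, and test doubtful splicing by RT-PCR.

If stimulated wild types are also blank, troubleshoot the assay. A ratio near one, with normal animals and protein loss after Cre, supports the original design. An intermediate ratio identifies a hypomorph, which needs wild-type controls in every experiment.

A ratio near zero means that your groups matched because both were deficient. Move to a validated allele or tissue-targeted knockdown. The existing line remains usable as a whole-body knockout, bred from heterozygotes and compared with wild-type siblings.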